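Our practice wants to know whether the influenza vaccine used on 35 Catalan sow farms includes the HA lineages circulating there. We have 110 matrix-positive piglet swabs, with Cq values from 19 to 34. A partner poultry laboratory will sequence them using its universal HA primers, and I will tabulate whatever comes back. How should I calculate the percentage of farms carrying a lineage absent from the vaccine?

Fix the typing before calculating anything. Universal primers validated mainly in birds may yield sequence from only a small minority of European pig swabs, even at low Cq. The likely cause is primer mismatch, which can differ between lineages, so your table could omit the very lineage the vaccine lacks.

Since you need labels, request lineage-specific multiplex RT-qPCR first. It can also reveal mixed infections. Sequence its dropouts, plus a subset of typed samples to confirm agreement.

For that sequencing, replace the universal pair with a pool. Align current Iberian avian-like H1, human-like H1, pandemic H1 and H3 separately. Give each a minimally degenerate pair with well-matched 3′ ends, amplifying 180–230 bases over the cleavage site, and use each primer at 0.2 µM in one-step RT-PCR. Most swabs below Cq 30 should give sequence, but few weaker ones will. Support for those yields is slim, so try known positives of each lineage first.

Then divide farms with a non-vaccine lineage by farms typed, reporting untyped farms separately. A lineage match alone does not prove protection.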